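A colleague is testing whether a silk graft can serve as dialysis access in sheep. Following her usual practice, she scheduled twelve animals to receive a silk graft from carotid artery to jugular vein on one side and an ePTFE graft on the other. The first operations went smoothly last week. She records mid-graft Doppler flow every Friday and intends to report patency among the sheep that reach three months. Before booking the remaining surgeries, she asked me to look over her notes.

My main recommendation is to stop grafting both sides. The jugulars drain the head, and engineered and ePTFE grafts alike can provoke narrowing near the venous anastomosis. In goats, both outflows can narrow within about a month, causing brain edema severe enough to require euthanasia. Pairing saves nothing if it costs the animal.

The evidence is thin, laboratories differ in what they find, and sheep may have different collateral drainage. She should check for the problem now by imaging the sheep already operated on. I would revise the work as follows.

1. Give each remaining sheep one graft, leaving the opposite jugular untouched or sham-operated. This is a reasoned precaution that preserves drainage, although the grafted vein can still narrow.
2. Randomize material and side, balancing left and right. Treat groups this small as a feasibility exercise, and add animals if patency must be compared.
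3. If pairing proves essential, agree on neurological humane endpoints and follow the first sheep beyond four weeks before continuing. Enroll n/(1 − p) to finish with n. Borrow a provisional loss fraction p of one third from goats, then replace it with her own.
4. Scan both outflow veins weekly along with the grafts. Mid-graft flow can look good while drainage deteriorates. Narrowing on both sides calls for prompt veterinary review and closer checks, even in a lively sheep.
5. Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies, whether or not the grafts are open.
6. Section the venous anastomosis and outflow vein before blaming a clot, because neointimal hyperplasia alone can close a graft. Examine the brain after any early death.
7. Recalculate patency with every implant included. Sheep lost to stenosis take the worst outcomes with them, so a figure based on survivors would flatter the grafts.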